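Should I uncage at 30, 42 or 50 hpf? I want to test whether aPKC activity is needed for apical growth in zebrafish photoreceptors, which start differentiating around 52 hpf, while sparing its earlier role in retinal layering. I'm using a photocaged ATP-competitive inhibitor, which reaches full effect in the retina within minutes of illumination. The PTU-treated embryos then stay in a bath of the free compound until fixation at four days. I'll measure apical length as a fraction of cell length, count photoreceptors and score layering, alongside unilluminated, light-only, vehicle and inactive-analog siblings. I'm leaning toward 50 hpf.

At 30 hpf the retina is still largely a proliferating neuroepithelium, and at 42 hpf many cells are still dividing and finding their layers. Inhibition from either time could leave short apical domains simply because photoreceptors developed in disordered tissue. Starting that early would be worthwhile if the drug needed hours to act, but yours takes minutes.

If you uncage at 50 hpf and see reduced apical length, could something else have produced it? Layering isn't entirely finished by then, and aPKC also helps maintain apical junctions, so some disorganization remains a risk. You are already scoring layering, however, and your photoreceptor counts would show substantial death or a loss of late divisions. A generally smaller cell wouldn't by itself lower the apical fraction, and the lengths behind that ratio will tell you which part changed. Light damage, solvent effects, leakage from the cage and nonspecific chemical toxicity each have a sibling control, while PTU is common to all groups. An ATP-competitive compound can affect other kinases, which limits how exclusively you can attribute the result to aPKC, but that applies equally at all three times.

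If apical growth instead looks normal, the obvious worries would be that inhibition began too late or faded too soon. Full effect within minutes puts you about two hours ahead of differentiation, and even if a few cells start early, nearly all their apical growth still lies ahead. Fading would be a serious concern with a single pulse, since released inhibitor could diffuse away over the following two days. Your bath of free compound keeps supplying it through fixation, including to photoreceptors that differentiate later. Uncaging earlier would therefore add little coverage of the process you care about, while exposing much more of the process you want to spare.

Go with 50 hpf and run the experiment as you have described it.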